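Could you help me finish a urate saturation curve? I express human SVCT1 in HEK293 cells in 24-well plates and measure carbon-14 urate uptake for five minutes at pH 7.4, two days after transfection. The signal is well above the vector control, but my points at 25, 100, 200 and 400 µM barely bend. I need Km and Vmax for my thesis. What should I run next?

Such curves arise when a transporter saturates above its substrate's easily soluble range. Use pH 10 to reach 1.5 mM urate. Although dianion formation and cell stress suggest heavy losses, expect SVCT1's five-minute uptake to stay roughly unchanged.

The evidence is sparse, so first compare vector-subtracted uptake at 10 µM in sodium-matched buffers at pH 7.4 and pH 10 (20 mM CAPS). If uptake matches and cells stay intact, repeat the whole series at pH 10. Fit v = Vmax × S/(Km + S), and report both as pH 10 constants.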